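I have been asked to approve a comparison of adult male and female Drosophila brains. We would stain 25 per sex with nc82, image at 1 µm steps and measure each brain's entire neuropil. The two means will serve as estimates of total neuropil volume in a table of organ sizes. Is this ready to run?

I pause at one number covering many regions. A big change in a small part almost vanishes when added to everything that stays the same.

That certainly applies to these brains. The male-enlarged regions are about 40% bigger in males but fill under 5% of the neuropil, so they add only around 2% to the total. If I were sexing specimens, I would inspect the arch, ring and lateral junction first, then the pars intercerebralis region. Together these allow nearly perfect calls on raw stacks.

But dilution misleads only when the total is used to say something about a part. Our table asks for the total itself, and those regions will contribute exactly the volume they have. I will approve the plan as written: segment the whole neuropil and report each sex's mean with its confidence interval.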